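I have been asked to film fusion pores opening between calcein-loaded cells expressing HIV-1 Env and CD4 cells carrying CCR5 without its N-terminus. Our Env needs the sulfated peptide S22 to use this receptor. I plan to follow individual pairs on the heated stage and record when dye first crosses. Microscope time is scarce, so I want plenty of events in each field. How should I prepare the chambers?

The detail that matters is that the receptor's missing piece arrives in solution, so I choose when it is available. Pairing the cells first and adding S22 near the microscope would be convenient. But for at least one Env, peptide present throughout a 27°C hold gives severalfold more cell fusion than going straight to 37°C, while peptide for just the last 30 minutes gives about the same as no hold.

So I will add 200 μM S22 as I combine the cells, leave it in for 2 h at 27°C, then film for 2 h at 37°C. To confirm the gain with our Env and imaging readout, I will also run direct 37°C chambers at the same dose, with peptide-free partners for both schedules.

I also need pores to stay closed until filming, and nobody has established that this hold ensures it. Extra peptide-containing chambers will get 2 μM of the fusion inhibitor C52L just before warming. If they show no fusion and the hold clearly increases peptide-dependent events, I will book the microscope around this schedule.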